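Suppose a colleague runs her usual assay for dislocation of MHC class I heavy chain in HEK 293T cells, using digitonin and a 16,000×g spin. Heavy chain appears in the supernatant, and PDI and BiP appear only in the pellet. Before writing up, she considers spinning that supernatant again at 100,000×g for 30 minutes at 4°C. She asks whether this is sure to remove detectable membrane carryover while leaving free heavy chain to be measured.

Yes. That spin clears detectable carryover and leaves free protein in solution. The membranes may be transport vesicles or pieces of organelles broken during handling, and she need not know which, since it removes either.

Without it, she could count heavy chain that never left a membrane as dislocated. Small membranes sediment poorly at 16,000×g, and her ER markers cannot detect those that lack PDI and BiP. Her first band is thus an upper bound on free protein extracted. With endocytosed cholera toxin in these cells, the error ranges from apparently minor to the whole signal, but she cannot assume its size for heavy chain.

She should keep an uncleared aliquot and both new fractions, then blot equal cell equivalents with ERGIC-53 added to her markers. The final supernatant should have Hsp90 but no PDI, BiP or ERGIC-53. Pelleting alone will not prove enclosure, as large complexes and surface-bound protein can also come down.

She should go ahead and, if an appreciable share of heavy chain pellets, make the second spin routine and score only the cleared supernatant.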